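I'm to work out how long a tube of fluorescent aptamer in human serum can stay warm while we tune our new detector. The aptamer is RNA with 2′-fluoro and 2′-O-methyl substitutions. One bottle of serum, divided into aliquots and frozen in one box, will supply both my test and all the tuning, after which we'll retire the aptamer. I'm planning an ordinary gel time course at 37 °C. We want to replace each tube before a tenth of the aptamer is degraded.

Does my number need to apply to any other serum? If this were a drug candidate, it would, and I'd compare several, because this chemistry can decay over ten times faster in one human serum than in another. But the tuning and my test draw on the same identically stored aliquots. However mild or harsh that bottle is, I'll be measuring exactly the conditions we'll use.

I'll thaw an aliquot the way we will on tuning days, mix duplicate tubes at working concentration and hold them at 37 °C. I'll stop samples at zero, a quarter of an hour, and 1, 4 and 24 hours, run a denaturing gel, and express each intact band as a fraction of the first.

If the loss fits an exponential with rate constant k, a tenth is gone at −ln(0.9)/k, about 15% of the half-life. If more than nine tenths survives the whole run, daily replacement is enough.

I'll go ahead with this one serum and set the replacement interval from its curve, rounding down.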